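Anyone imaging a fluorescent tumour marker might assume that the background falls toward the red, as tissue's own glow does. Yet light leaking from a filtered lamp can make it rise. Forbidding that rise spoils the fit and probably understates faint marker signals. Generally, dictating one component wrongly corrupts the estimates of the others.

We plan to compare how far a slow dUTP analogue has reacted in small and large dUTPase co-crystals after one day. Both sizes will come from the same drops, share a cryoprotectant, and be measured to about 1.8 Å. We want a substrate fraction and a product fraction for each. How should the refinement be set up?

Fitting fractions means dictating each component's shape. The product pose is our background, and the occupancies are our marker. Added dUMP can relax, so imposing its pose may leave an oxygen unexplained, skewing the fractions or suggesting a pentacovalent species. A background slope can simply be freed, but overlapping phosphates need a separately determined pose.

Take it from fully aged analogue co-crystals, where product can remain as inversion left it, even without ordered metal or leaving group.

1. Set aside identical drops, and never replenish their analogue.
2. Measure the hydrolysis rate constant k, and harvest at several ages around 3/k and later.
3. Accept crystals whose omit maps retain the monophosphate but lack β- and γ-phosphates.
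4. Build the product from that density, without imposing published coordinates.
5. Refine each one-day crystal with substrate at q and this product at 1 − q, both tetrahedral, taking q from the leaving group.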